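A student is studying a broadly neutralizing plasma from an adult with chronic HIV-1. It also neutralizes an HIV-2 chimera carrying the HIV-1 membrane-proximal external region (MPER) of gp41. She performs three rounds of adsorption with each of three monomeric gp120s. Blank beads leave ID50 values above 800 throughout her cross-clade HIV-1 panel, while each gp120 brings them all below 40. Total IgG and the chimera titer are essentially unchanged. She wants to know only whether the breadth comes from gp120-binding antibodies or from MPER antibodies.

**1. When can this kind of experiment mislead, and does that apply here?**

Trouble arises when neutralization survives the beads and someone concludes that the N332 glycan supersite is not involved. Some N332-dependent plasmas are poorly depleted, possibly because their antibodies prefer trimers or glycans that the recombinant protein lacks. The frequency varies between laboratories and is best checked by pairing adsorption with knockout data in one's own cohort. In this sample, however, the beads removed the activity against every panel virus. There is no surviving breadth to misassign, so the ordinary reading holds.

**2. How should she analyze the measurements?**

First, she confirms that removal was specific. The blank beads left high titers, and the unchanged IgG and chimera values argue against general antibody loss. Next, she divides control ID50 by treated ID50 for each virus and each gp120, counting ratios above two as effects. Every ratio here exceeds 800/40, or 20, meaning that more than 95% of the titer was removed. Finally, she reports the median loss, as a lower bound where necessary, and the fraction of viruses affected, which is the whole panel.

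**3. What may she conclude?**

Antibodies that bind monomeric gp120 account for the breadth. The MPER is absent from gp120, and the antibodies neutralizing the chimera stayed in the sample without sustaining its HIV-1 titers. Chimera activity often occurs without MPER-mediated breadth, so the observations agree.

That answers her question without further mutants. Naming the exact site would be a separate project, since depletion is compatible with N332, the CD4-binding site, and even apex or interface dependence. That project would include single and double glycan knockouts in several backgrounds, along with tests of the other sites.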